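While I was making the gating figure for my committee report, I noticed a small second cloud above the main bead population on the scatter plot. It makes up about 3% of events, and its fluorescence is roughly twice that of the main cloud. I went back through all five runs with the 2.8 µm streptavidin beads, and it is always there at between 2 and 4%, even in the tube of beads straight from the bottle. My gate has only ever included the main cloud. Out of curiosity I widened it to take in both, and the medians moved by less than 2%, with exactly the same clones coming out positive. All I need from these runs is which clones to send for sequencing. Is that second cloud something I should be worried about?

No, those are almost certainly bead doublets. Two beads passing through the laser together scatter more and carry twice the fluorescence, and 2 to 4% is ordinary for these beads. Seeing them straight from the bottle shows that your samples aren't causing them.

Keep your gate on the main cloud, as is standard, and send the clones you have already picked for sequencing. Nothing needs repeating.

For the committee figure, leave the second cloud visible and label it as presumed doublets. A line in the legend saying that including them changed medians by less than 2% and altered no positive calls will answer anyone who wonders.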